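When nanoparticles take longer to cross one lung culture than another, it is tempting to conclude that its cells transport them slowly. Yet cultures grown in air maintain very different depths of surface fluid. The laggard may simply have a deeper pool for the particles to get through.

A decision experiment can mislead in a similar way. Choosing the worse of two options is scored as curiosity, but when the payoffs switch, sheer habit produces that very choice. In each case, subjects differ in something that nobody meant to measure, and the number absorbs it.

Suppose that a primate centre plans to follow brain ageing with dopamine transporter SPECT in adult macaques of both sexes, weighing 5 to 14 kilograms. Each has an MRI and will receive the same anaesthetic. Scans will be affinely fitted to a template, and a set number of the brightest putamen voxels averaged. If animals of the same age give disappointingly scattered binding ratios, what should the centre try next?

The counterpart of fluid depth or habit may be skull size. Affine fitting resizes the whole brain, but in humans the striatum, which includes the putamen, grows only as cranial volume to the power 0.4. Small heads emerge with oversized striata, and a set number of voxels captures just the brightest middle. If macaques are similar, small animals will read high, and geometry will pass for biological variation.

Before adding animals, plot their ratios against DET, the factor by which fitting multiplies each animal's volumes. A rising trend would support the suspicion. In people, multiplying the voxel count by DET^0.6 removes much of the bias, but that exponent shouldn't be borrowed untested. Use the MRIs to find the slope, α, of log striatal volume against log cranial volume, and multiply the count by DET^(1−α). If this explanation is right, both the trend and the scatter should shrink.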